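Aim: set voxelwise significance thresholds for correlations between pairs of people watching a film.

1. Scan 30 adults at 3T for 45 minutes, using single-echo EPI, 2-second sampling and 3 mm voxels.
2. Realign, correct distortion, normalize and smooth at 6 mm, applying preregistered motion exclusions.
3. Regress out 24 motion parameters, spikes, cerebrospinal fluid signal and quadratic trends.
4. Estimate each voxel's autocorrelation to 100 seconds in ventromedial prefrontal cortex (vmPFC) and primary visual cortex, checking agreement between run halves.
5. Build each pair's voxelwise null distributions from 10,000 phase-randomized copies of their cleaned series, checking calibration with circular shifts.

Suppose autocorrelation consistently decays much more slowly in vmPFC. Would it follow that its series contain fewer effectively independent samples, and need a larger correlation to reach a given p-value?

The familiar significance test for a correlation assumes independent observations, which successive fMRI volumes are not. A 45-minute run sampled every two seconds gives 1,350 volumes. For two unrelated series, the effective count is approximately that number divided by one plus twice the sum, over positive lags, of the products of their autocorrelations. As a rough illustration, exponential decay with a lag-one value of 0.5 in both people leaves about 810 samples, whereas 0.8 leaves about 300. The two-sided 5% threshold then rises from roughly 0.07 to 0.11.

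One concern is the origin of the slow decay. The vmPFC lies near air-filled sinuses, where single-echo EPI suffers dropout and is sensitive to breathing and movement. Slow fluctuations there could be vascular or artifactual. That would undermine a claim about neural integration times, but the proposed inference concerns only the measured series. Persistence from any source widens the spread of chance correlations.

The slowness must also be present in both members of a pair, since the calculation uses products of autocorrelations. A consistent regional difference meets that condition, and pair-specific nulls accommodate individual variation. Smoothing and nuisance regression can alter temporal structure, but the surrogates come from the same cleaned series being tested.

Phase randomization preserves the power spectrum, and therefore the autocorrelation, while treating the signal as approximately stationary and Gaussian. Film responses and motion bursts could depart from this. However, spikes and trends are removed, run halves are compared, and circular shifts provide a check that retains each series' amplitude distribution and local structure. The run is also 27 times the longest lag examined, which should be adequate to establish a large difference.

The reading holds with high confidence, and the analysis can go ahead as planned. The vmPFC series would contain fewer effectively independent samples and need a larger correlation to reach the same p-value. The risk of being misled is low, because this conclusion does not depend on why they fluctuate slowly.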